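A seedling transfer assay is supposed to reveal how a chemical affects root branching. With fluridone, an inhibitor of carotenoid synthesis, root formed before transfer branches more, and root formed afterwards branches less. Botanists must mark the boundary and count each side, because gains and losses entered in one tally erase each other.

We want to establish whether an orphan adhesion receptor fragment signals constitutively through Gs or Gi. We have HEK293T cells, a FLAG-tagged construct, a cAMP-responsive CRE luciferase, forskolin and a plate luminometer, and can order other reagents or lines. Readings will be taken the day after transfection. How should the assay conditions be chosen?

The question concerns two processes, but the instrument keeps one tally. Whenever such processes oppose each other, each makes the other look weaker. Gs stimulation of cAMP corresponds to the older root, and Gi inhibition to the younger. A fragment driving both could be recorded as uncoupled at every DNA dose.

In this assay, background cyclase activity sets the balance. The same receptor can raise the signal without forskolin, lower it at high forskolin and leave it unchanged in between, despite ample reporter headroom. There is no physical boundary to mark, so shift the balance and then remove each contribution.

1. Calibrate the cells with a forskolin dose-response.
2. Titrate receptor at 0, 5 and 50 µM forskolin, adjusted to that calibration. Divide by identically treated empty vector at equal total DNA.
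3. At submaximal forskolin, uncouple Gi with pertussis toxin and look for Gs stimulation.
4. Compare Gαs/olf knockout cells with their parent line for Gi suppression. If the forskolin response collapses, restore it with truncated Gαs that cannot couple to receptors.
5. Verify both interventions with known constitutive Gs and Gi receptors.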